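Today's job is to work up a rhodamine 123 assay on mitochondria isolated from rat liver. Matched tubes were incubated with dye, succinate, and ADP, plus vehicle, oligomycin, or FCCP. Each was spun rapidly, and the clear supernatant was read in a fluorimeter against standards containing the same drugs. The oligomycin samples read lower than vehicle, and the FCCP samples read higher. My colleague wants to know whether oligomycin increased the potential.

Mitochondria supply most of the light in cells loaded with quenching rhodamine 123, so slight dimming by oligomycin can pass for hyperpolarization. With such cells I'd need a mitochondria-free nuclear readout. These readings come from supernatants, though, and the mitochondria stayed in the pellet. Their brightness cannot enter my numbers.

I'll subtract blanks, convert to concentration with the standards, and calculate uptake as dye added minus dye remaining. Less remaining means more taken up, and FCCP goes the opposite way, as it should. I'll read the oligomycin result as increased potential.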